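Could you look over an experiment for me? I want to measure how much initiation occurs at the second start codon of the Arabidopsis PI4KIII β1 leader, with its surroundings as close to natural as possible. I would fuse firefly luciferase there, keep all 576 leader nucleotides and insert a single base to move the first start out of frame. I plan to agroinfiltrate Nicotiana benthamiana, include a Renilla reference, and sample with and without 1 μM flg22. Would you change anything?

Your design fits your question. A single-base frameshift falls short when this leader has to hold a payload off until elicitation, because it allows expression at rest. For that purpose I would also strengthen the first start's Kozak context and lengthen the gap by 15 nucleotides. You, however, want to see initiation in nearly natural surroundings. Resting signal is part of your answer, and those additions would change the very thing you are measuring.

Here is how I would proceed.

1. Sequence the junction to verify that the added base creates no new start or premature stop.
2. Infiltrate several independent plants, and assign mock and flg22 treatments to matched leaves.
3. Subtract the background of tissue lacking the reporter, then divide firefly by Renilla for each sample.
4. Measure reporter mRNA in parallel, so that you can distinguish changes in translation from changes in transcript abundance.

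Describe the baseline as mock-treated, agroinfiltrated tissue, since the bacteria may themselves stimulate defense. Go ahead with the single-base insertion as drawn.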